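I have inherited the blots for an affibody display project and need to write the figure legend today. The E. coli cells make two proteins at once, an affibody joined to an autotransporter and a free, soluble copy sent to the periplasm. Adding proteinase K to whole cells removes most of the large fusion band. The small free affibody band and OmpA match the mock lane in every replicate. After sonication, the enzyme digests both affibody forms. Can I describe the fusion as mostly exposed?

A vanishing band indicates exposure only to the extent that soluble periplasmic protein in the same cells is spared. When a burdensome fusion makes the envelope leaky, internal cargo gets digested even though OmpA looks fine. Here, however, the free affibody is periplasmic, demonstrably digestible and fully retained, so the enzyme stayed outside. I will calculate exposure as usual, as one minus the treated-to-mock ratio of the fusion. My legend can say that most of it is accessible, and I will confirm that by routine staining of unpermeabilized cells.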